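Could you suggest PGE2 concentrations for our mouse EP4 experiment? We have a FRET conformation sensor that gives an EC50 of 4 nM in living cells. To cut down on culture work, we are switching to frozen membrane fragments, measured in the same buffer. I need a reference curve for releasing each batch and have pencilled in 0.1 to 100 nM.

Move the series up, planning for an EC50 of 40 to 120 nM. Prostanoid receptors often lose affinity when cells are broken, typically 10- to 30-fold in membranes, even with an unamplified sensor and identical buffer. Your top dose might give only half the maximum.

Use eight half-log points from 1.2 nM to 4 µM, solubility permitting. Findings differ between laboratories, and mouse EP4 may behave differently, so check the shift by running living cells alongside. Confirm that both curves plateau before normalizing, and base batch release on the membrane value.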